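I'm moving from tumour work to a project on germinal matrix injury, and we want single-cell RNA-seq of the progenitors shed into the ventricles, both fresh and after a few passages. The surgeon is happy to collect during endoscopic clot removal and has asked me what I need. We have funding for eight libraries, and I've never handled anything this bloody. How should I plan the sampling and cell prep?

Ask for the first syringe of bloody ventricular fluid, drawn with minimal suction before any irrigation, capped and labelled as the first draw, ideally 5 to 20 mL as clinically safe. Lavage offers far more volume but tends to give cultures much poorer in CD133-positive cells, even after several passages, possibly because shed progenitors leave with the first draw. Use that syringe for both timepoints, and keep early washings and clot separately as backups, never pooled with it. Record volume, gestational age and days since the bleed, and check that consent covers culture and sequencing.

I'd use four infants, each paired fresh and at passage 3. Carry samples cold and process within an hour. Spin at 300 to 400 g for 10 minutes, reserve about a third for culture, and dissociate clumps gently with Accutase and DNase. Plate on poly-ornithine/laminin in DMEM/F12 with N2, B27, 2 µg/mL heparin, 10 ng/mL LIF and 20 ng/mL each of EGF and FGF2, washing red cells off after 24 to 48 hours.

For sequencing, use brief ammonium chloride lysis, then CD235a depletion, since nucleated red cells often survive lysis. Leukocytes may swamp the progenitors, so sort live CD45-negative cells, or use beads if numbers are low. Add some CD45-positive cells back if inflammation interests you. Avoid CD133 selection, which misses some progenitors. Count with AO/PI, aiming for over 80% viability and 5,000 to 10,000 recovered cells.

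Rehearse on one specimen first. If yields allow, fix both timepoints for 10x Flex, so you only spend libraries on complete pairs. Choose live 3' capture if you need variants or splicing information.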